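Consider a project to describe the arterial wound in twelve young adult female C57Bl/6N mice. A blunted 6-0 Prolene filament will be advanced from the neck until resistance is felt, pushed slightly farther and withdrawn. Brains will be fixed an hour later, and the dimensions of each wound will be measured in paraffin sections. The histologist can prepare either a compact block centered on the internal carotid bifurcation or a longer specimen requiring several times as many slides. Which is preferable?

The usual choice is the compact block, but it assumes an exit site that nobody has observed. The filament can perforate the proximal intracranial internal carotid artery (ICA) or the proximal anterior cerebral artery (ACA), and resistance does not establish its position. In freshly euthanized females of this strain, half or more of punctures can lie in the proximal ICA. Such injury also occurs during life, at a frequency that is not established. Failure to follow a bend in the artery is one possible explanation, although the filament's properties and path may matter more.

The method to try first is to remove the ICA from the carotid canal onward, together with a middle cerebral artery stump and the proximal ACA. Serial sectioning begins at the proximal end. If no full-thickness breach is found, the stump in the skull base is examined, or decalcification of bone and artery together is tried. These steps cover the known sites, though their success in recovering intact tears is uncertain.

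Slides can be stained selectively, but discarded artery cannot be searched. The histologist should prepare the longer specimen.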